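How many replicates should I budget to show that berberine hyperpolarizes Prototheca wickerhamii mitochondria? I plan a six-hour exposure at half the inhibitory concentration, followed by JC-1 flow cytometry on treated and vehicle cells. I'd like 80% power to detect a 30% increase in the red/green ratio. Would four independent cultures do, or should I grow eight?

Best answer. Your calculation assumes that an increase in the signal means an increase in the thing you care about. Replication shrinks random error, but a mistaken interpretation is repeated in every sample. Eight cultures could give you a very precise ratio and a false claim of hyperpolarization.

In this alga, even CCCP, a depolarizer, can send the JC-1 ratio upward. This rests on little evidence and has no known cause, so spend your first cultures finding out what your protocol does.

Stain vehicle, berberine and several CCCP concentrations side by side. Include berberine-treated cells without dye, and correct both channels for background. If CCCP clearly reduces the ratio, size the study from the pilot's variance and budget for a second probe with its own uncoupler control. If it doesn't, no number of replicates will support more than "possible mitochondrial perturbation of unknown direction".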